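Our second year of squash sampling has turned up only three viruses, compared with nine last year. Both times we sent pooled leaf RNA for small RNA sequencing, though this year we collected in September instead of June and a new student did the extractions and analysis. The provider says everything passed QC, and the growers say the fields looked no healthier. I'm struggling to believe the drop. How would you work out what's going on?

I would suspect the analysis or extractions before believing the drop, since squash viruses generally accumulate over the season. Provider QC can pass a library that contains few useful small RNAs, though the growers' impression is also weak evidence because many infections are inconspicuous.

Start by running both years' raw reads through last year's pipeline, with the same database and similar read numbers, and map this year's reads directly to last year's nine viruses. That takes about a day. If the missing six reappear, compare adapter trimming, length filters, assembly k-mers and calling thresholds. Having the student analyse last year's data is a useful reciprocal test. Check too that all nine original calls hold up, since related viruses can be counted twice and a few reads can leak from other libraries.

Next, compare read length profiles. You want clear 21 and 24 nt peaks and similar proportions of conserved miRNAs such as miR159 and miR166. A smear rich in rRNA fragments suggests degradation or old leaves, while scarce miRNAs can mean a column protocol washed away the small RNAs. Either calls for re-extracting frozen tissue with TRIzol or a kit that retains them. Ask whether the provider changed library kits, too.

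If the libraries look comparable, consider season and sampling. Heat and leaf age can lower titres, early infected plants may have died, and September crops may be different plantings. Fewer plants or fields will miss rare viruses, and larger pools dilute them, so check whether the missing six were last year's weakest or most local.

RT-PCR for those six is the best independent check, using fresh extracts if you have tissue and last year's RNA as the positive control. Positives mean the sequencing workflow missed them, while negatives with a working plant control support a real difference between the samples. A miss need not be anyone's error, since some infections yield too little viral small RNA to show even in a good library, though how often that happens in squash is uncertain. To separate season from year, sample the same fields in both June and September next time, including an aliquot of old positive tissue in each extraction batch.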